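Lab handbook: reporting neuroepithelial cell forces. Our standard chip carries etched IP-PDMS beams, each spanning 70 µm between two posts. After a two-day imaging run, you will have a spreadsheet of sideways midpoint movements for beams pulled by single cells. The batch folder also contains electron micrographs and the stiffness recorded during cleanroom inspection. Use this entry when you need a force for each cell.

People usually multiply movement by the inspection stiffness, but that value is dry, and liquid alone can soften these beams around sixfold.

1. Remeasure sideways midpoint stiffness by AFM under liquid, because the ratio is established for just one design.
2. Recheck in warm medium to confirm stability. Expect little drift over two days.
3. Multiply wet stiffness by movement, checking linearity first because the product assumes it.
4. Never substitute or rescale with a tension-free model, since even immersed beams can be three to eight times stiffer than it predicts.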